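Seeing an HIV envelope vaccine protein survive a warm week in buffer, you might take it to be equally safe in the finished formulation. You could be badly wrong. In the additive carbomer-lecithin, its antibody binding can disappear within days at body temperature, for reasons still unknown.

Now think of a fish breeder collecting sole semen. Urine comes along with it, and within minutes the undiluted sperm lose motility, probably through premature activation. Breeders do better by collecting directly into storage solution. We can't claim one mechanism, but in each case survival depends on the surroundings and the time spent there.

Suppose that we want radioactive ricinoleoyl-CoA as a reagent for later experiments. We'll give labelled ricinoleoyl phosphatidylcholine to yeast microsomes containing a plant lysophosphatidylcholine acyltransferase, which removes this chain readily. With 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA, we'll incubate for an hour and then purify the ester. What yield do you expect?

Notice that we store the product, in effect, in the mixture that made it, and anything held in reactive surroundings may be consumed. The ester is our vaccine protein or sperm, and the yeast's thioesterases supply the hostile environment. Brisk transfer could leave little to harvest. Albumin looks like the breeder's protective solution, but here the comparison fails.

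Expect only traces. These microsomes hydrolyse ricinoleoyl-CoA around five times faster than oleoyl-CoA, and albumin gives real protection only to oleoyl-CoA. The unlabelled ester doesn't help, and nearly all released ricinoleate lands in the chloroform as free acid.

So keep both phases and the protein. Measure transfer as acyl-CoA plus free acid above an empty-vector control, but yield as surviving ester alone. Excess DTNB, a CoA scavenger, should suppress both products if phospholipases aren't the source. To get your reagent, recover the free acid and attach CoA separately, chemically or with an acyl-CoA synthetase, trying a small portion first.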